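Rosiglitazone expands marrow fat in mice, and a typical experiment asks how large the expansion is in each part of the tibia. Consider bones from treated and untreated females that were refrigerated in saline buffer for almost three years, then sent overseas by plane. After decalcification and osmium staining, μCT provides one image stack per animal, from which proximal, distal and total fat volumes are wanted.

First inspect every bone's cross-sections, blind to treatment, for a breached proximal cortex with marrow missing or escaping. Such loss makes a fatty bone measure lean and can conceal the drug's effect, yet leaves distal staining convincing. Next, compare breached and intact bones within each treatment, region by region. Derive proximal and total results solely from intact bones, and keep distal measurements from the others if that region is sound and the values agree. Prolonged storage and flying remain unproven causes, so classify each specimen by its wall.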